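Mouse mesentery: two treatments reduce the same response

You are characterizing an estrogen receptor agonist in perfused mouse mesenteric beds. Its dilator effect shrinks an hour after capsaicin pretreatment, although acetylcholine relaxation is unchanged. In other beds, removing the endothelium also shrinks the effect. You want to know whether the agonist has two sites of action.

Both treatments may be removing endothelial nitric oxide (NO). Calcitonin gene-related peptide released by capsaicin can almost silence stimulated NO synthesis within an hour, while prostanoids sustain acetylcholine relaxation. That evidence comes from rats, so check your mice.

In spare beds, maintain 10 µM indomethacin from 15 minutes before contracting with 70 mM KCl (replacing equimolar sodium). Apply 100 nM acetylcholine for one minute, an hour after capsaicin or vehicle. If capsaicin weakens this response but spares NO donor relaxation, it has impaired the endothelium, and a neural site remains unproven.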